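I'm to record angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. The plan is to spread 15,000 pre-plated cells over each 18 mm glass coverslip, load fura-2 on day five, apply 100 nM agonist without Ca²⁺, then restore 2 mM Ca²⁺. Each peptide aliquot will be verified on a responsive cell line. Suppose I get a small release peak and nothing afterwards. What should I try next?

Degraded peptide is the obvious suspect, but the cell line would catch that. What strikes me is that I've specified a few minutes of recording closely, while the cells spend days beforehand at only about 60 per mm². Living things bring the state they grew into along to the test. Nematodes reared warm largely fail to make certain stress granules when later heat-shocked, for unknown reasons, and the thing to correct there is the rearing.

My equivalent of rearing is the time on glass. These fibroblasts, grown sparsely, become myofibroblast-like within about five days, release less Ca²⁺ and can show no measurable entry. Why is unknown, but I could end up dismissing a pathway that denser cells display.

So before raising the dose, I'll replate, aiming above about 300 cells/mm². I'll put 10,000 pre-plated cells in a 10 µL drop on dry glass, allow 1–2 hours in a humidified incubator, and gently add 1–2 mL of medium. Then I'll repeat the same recording inside the patch.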